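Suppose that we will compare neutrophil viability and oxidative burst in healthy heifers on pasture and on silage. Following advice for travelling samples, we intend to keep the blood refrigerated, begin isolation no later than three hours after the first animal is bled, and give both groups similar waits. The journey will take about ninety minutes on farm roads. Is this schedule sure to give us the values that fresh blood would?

It is a sound schedule for viability, but it does not guarantee fresh values in every assay. To see why, write each measurement as M = F + D(t), where F is the value after immediate isolation and D(t) is the change associated with a wait of t hours.

For viability in heifer blood at 4°C, D is a loss of only a few points through three hours, leaving about 90%. By six hours viability is near 80% and burst is lower, and by twelve at least a third of the cells stain as apoptotic. Overall viability declines alike in ACD and EDTA. The first requirement is therefore to keep t short. The first tube drawn waits longest, so it sets the three-hour deadline. Keep the temperature steady, and keep tubes off ice to avoid clumping.

Next, subtract the group means. The measured difference equals the true difference plus the difference between the groups' average D. That extra term can matter even inside the window, since at three hours bead phagocytosis fluorescence is roughly one and a half times its fresh value. The second requirement is therefore to record every t and balance the waits across diets.

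Finally, two tubes from the same bleed share F, so their difference estimates D for your own conditions. Take such pairs from a few heifers. Process one member immediately, and the other after the real drive and longest planned delay. Run the burst assay on both, alongside annexin V and propidium iodide. Remove only debris from the analysis, identify neutrophils with CH138A, and calculate viability as 100 × double-negative neutrophils ÷ all neutrophils. Dye exclusion alone would hide early apoptosis.

If the paired difference is large enough to affect your conclusion, first try a shorter delay and repeat the check. If it is small, go ahead with your schedule, and extend it only when further pairs support doing so.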